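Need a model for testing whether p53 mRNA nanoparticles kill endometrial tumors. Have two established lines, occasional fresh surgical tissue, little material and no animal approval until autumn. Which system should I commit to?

Commit to your two lines, grown as spheroids, because they're repeatable, use little material and test penetration as well as killing. Restored p53 can merely arrest cells on plastic yet kill them in Matrigel. This varies by model, so run Matrigel-embedded cultures and monolayers alongside, checking delivery in each.

- Check TP53 status first, since mutant protein can inhibit the p53 you deliver.
- Confirm delivery in monolayers with reporter mRNA, trying roughly 25 to 200 ng per well in 96-well plates.
- Seed about 2,000 cells per well in round-bottom, ultra-low-attachment plates and dose on day three.
- Measure p21 at 24 hours, caspase activity at 48 and live/dead staining at 96, against identical particles carrying inactive p53 mRNA.

If neither line forms spheroids, try adding 2% Matrigel or rely on the embedded cultures, since monolayers alone can't exclude killing. Use surgical tissue for confirmation in short-term explants, banking organoids if you can, and take your best formulation into mice in autumn.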